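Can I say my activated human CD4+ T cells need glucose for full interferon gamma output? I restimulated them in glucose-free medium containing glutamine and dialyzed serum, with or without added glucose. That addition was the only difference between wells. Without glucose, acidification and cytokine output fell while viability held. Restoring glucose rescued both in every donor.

Yes, under those conditions. Such claims become doubtful when they rest on a transporter inhibitor. WZB117 can lower respiration in these cells from 1 µM while fully blocking glycolysis only around 100 µM, so a selective dose may not exist. Reports are mixed, and anyone using it should titrate against both rates themselves.

You changed only the glucose, so there is no inhibitor to act off-target and nothing to titrate. Compare the conditions within each donor, show the rescue and viability, and report the glucose dependence as planned.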